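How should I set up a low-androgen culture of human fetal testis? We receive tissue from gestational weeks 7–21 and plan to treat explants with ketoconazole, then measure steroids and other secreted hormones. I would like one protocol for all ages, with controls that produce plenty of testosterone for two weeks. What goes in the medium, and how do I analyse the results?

The choice that matters most is to keep hCG out of the shared medium. It drives Leydig cells in vivo, so adding it feels safe, but it can hide ketoconazole's effect, plausibly by offsetting a partial enzyme block. Even second-trimester controls make enough testosterone without it to show inhibition in 14-day pools.

1. Supplement MEMα with 10% fetal bovine serum, 2 mM glutamine, 2 mM pyruvate and 1× each of insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin. Include neither hCG nor LH.
2. Share each specimen between vehicle and 1 µM ketoconazole, both with 0.1% DMSO. Test responsiveness in a separate arm with 1 IU/mL hCG.
3. Grow 1 mm³ pieces in 40 µL hanging drops for 14 days, replacing all medium every 48 hours. Pool it per piece, accepting that brief effects will be hidden.
4. Quantify testosterone and androstenedione by LC-MS/MS. Calculate 100 × (1 − treated/mean vehicle from the same fetus), and use paired tests within age groups.
5. Confirm suppression at every age. Expect testosterone to drop by about two-thirds in the youngest tissue and a third or somewhat more in older tissue. If suppression is weak, pilot several doses while checking cords, cleaved PARP and BrdU, since 10 µM can disrupt cords.
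6. Assay secreted INSL3, AMH and inhibin B, because staining can miss functional changes. Expect decreases mainly before week 12.
7. Check specificity with 1 µM flutamide, which should lower those hormones in early tissue while sparing testosterone.

Be careful with negative findings in older tissue, which could reflect either lower sensitivity or weaker suppression.

Labs get mixed results, and whether low hCG doses interfere is unknown, so compare vehicle and drug with and without hCG yourself. Longer cultures, serum-free media or questions about stimulated secretion may require it, but retain it only if suppression persists.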